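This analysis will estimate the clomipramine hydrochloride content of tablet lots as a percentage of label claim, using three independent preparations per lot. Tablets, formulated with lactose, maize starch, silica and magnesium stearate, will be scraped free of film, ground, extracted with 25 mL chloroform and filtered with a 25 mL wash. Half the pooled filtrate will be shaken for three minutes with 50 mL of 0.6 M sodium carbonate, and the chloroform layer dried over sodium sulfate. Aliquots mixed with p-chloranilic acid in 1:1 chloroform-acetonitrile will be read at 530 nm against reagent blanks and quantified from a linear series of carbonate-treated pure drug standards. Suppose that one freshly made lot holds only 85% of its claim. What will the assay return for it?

I'll follow the drug through the steps. Clomipramine hydrochloride, although a salt, is freely soluble in chloroform, so extracting before adding base should work. Carbonate then releases the lipophilic free amine, which stays in the chloroform and gives the purple product with p-chloranilic acid. The standards undergo the same conversion.

Could I lose enough drug beforehand to matter? Scraping might remove a little core, and the filter cake will retain some solution, neither of which happens to the standards. But turning 85% into 80% would take a loss of about 6% of the drug. With careful scraping, high solubility and a full 25 mL wash, I would roughly expect a loss of only a percent or two. Making up to a known volume before halving also takes care of evaporation.

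Could the excipients contribute colour? Lactose, starch and silica are essentially insoluble in chloroform and stay on the filter. Magnesium stearate is poorly soluble and present in small amounts, so little should survive filtration and the aqueous wash. None supplies an amine to rival the drug, and the film's pigments have been removed. Making this lot look compliant would require substantial extra absorbance, for which I see no plausible source.

I therefore expect the assay to return about 85% of label claim, within roughly two or three percentage points, once the half-filtrate and dilution factors are applied. It should correctly reveal the lot as underfilled with drug.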